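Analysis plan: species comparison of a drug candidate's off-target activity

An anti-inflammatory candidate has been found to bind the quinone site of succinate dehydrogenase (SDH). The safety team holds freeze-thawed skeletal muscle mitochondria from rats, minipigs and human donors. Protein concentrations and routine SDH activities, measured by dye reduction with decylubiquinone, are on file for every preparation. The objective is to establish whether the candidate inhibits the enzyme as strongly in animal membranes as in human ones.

Primary endpoint. We will determine the IC50 for succinate:cytochrome c reductase with no quinone added. The routine assay is unsuitable because its decylubiquinone competes with the candidate. Simple competition raises IC50 above Ki by the factor 1 + [Q]/Km, which may vary by species and so create or conceal a difference.

Loading. Preparations will be diluted to similar uninhibited SDH activity. Apparent potency depends on that activity, and matching protein would not control it.

Measurement. Reactions will contain 25 mM phosphate (pH 7.4), 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone, without antimycin. Membranes will be incubated with succinate before incubation with the candidate. Doses will extend from nanomolar to several hundred micromolar where soluble, at one DMSO concentration. We will initiate with 40 µM oxidized cytochrome c and monitor 550 nm.

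Calculation. Rates in 20 mM malonate will be subtracted. Corrected rates will be fitted to v/v0 = 1/(1 + ([I]/IC50)^h), where v0 denotes the vehicle rate and h the slope.

Attribution. Because the endpoint also requires complex III, every titration will be repeated on 20 mM glycerol-3-phosphate, which reaches that complex through endogenous quinone independently of SDH. We will assign inhibition to SDH when this IC50 is much higher, typically by more than tenfold. Any inhibition of this route will prompt separate assays of glycerol-3-phosphate dehydrogenase and antimycin-sensitive decylubiquinol:cytochrome c reductase. The latter needs added quinol and will be considered indicative. Control IC50s near the primary value will be reported as possible involvement of both complexes.

Competition check. As the size of the quinone effect on SDH is uncertain, partly inhibited and vehicle reactions will also be run with 80 µM decylubiquinone. We expect fractional inhibition to decrease.

Limits. The estimates are specific to these conditions and establish neither affinity nor toxicity in vivo. A defined quinone titration will be substituted if Ki is required, or if complex III proves defective or more sensitive than SDH.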